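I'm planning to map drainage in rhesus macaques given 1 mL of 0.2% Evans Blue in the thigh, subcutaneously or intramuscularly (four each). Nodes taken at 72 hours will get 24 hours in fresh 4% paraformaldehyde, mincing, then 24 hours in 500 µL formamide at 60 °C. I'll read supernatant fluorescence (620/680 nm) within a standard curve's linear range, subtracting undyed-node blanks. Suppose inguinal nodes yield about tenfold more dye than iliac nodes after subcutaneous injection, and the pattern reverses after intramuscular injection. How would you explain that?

Evans Blue binds interstitial albumin and travels with it into the lymphatics, so it marks the nodes serving the tissue where it was deposited. The skin and subcutaneous tissue of the thigh drain through superficial vessels to the inguinal nodes. Muscle lies beneath the fascia and drains through deep vessels that follow the femoral vessels towards the iliac nodes, largely bypassing the superficial inguinal group.

Could uneven extraction from fixed tissue create the pattern? Recovery may be incomplete and could differ somewhat between lightly and heavily loaded nodes. However, all nodes receive the same processing, and recovery that depends on loading would compress or stretch a difference without changing which node has more dye. A consistent difference in size or extractability between the two node groups would favour the same group after both injections. Going from 10:1 to 1:10 is a roughly hundredfold shift in the ratio, far beyond either effect, and your readings are blank-corrected and within the linear range.

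The weaker iliac signal after subcutaneous injection fits onward flow from the inguinal nodes, while the weaker inguinal signal after intramuscular injection fits some shared drainage or leakage along the needle track.

The reversal means that injection depth selects the drainage route. Subcutaneous dye in the thigh goes mainly through superficial lymphatics to the inguinal nodes, and intramuscular dye goes mainly through deep lymphatics to the iliac nodes.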